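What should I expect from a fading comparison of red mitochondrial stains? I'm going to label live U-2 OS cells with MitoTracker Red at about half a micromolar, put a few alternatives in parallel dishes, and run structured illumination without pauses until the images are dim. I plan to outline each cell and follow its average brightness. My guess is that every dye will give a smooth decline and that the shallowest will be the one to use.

Expect the MitoTracker Red cells to brighten briefly and then fade. Within tens of frames you will also see dye in the endoplasmic reticulum (ER), and this will keep growing relative to the mitochondrial signal. It is probably released by light-damaged mitochondria, although overloading could put it there from the outset.

Your cell outlines will include that ER fluorescence. The shallowest curve can therefore belong to a dye that fades about as fast as its rivals within mitochondria. Set up the comparison this way.

1. Measure mean intensity within mitochondria in every frame. This matters most. Start by trying a per-frame automatic threshold, and confirm that it retains dim mitochondria while rejecting bright ER.
2. Plot the result alongside your cell average. Treat it as usable signal, since bleaching, leakage and swelling all contribute.
3. Report both the frames to 20% loss and the final retention, because some dyes only part company late.
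4. Score off-target signal, using line profiles against an ER marker to establish where it lies.
5. Score swelling independently, as it can occur with no visible leak. Count frames until mitochondrial width, taken as full width at half maximum, reaches 125% of its initial value.
6. For one movie at your normal settings, plot unscaled intensity for the whole cell, the mitochondria and the remainder. Then compare an unexposed field from that dish with the first frame. If outside signal rises only where you imaged, light is driving it. If it is up in both places, suspect time or loading. If it rises only relative to mitochondria, it may have been present throughout, or bleaching may be concealing fresh leakage.

Where the two curves agree and outside signal stays low, your cell averages are adequate for ranking. Where they separate, choose the dye with the best mitochondrial curve.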